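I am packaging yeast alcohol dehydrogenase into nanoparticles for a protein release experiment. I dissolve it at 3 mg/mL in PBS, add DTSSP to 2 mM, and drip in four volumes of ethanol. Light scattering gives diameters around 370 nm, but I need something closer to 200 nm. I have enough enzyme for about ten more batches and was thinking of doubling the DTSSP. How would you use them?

Take the DTSSP out of the ethanol step. Although it seems as if it should freeze particles while they are small, raising its dose during assembly can make them bigger. It probably ties together crowded clusters that would otherwise separate again.

Add your four volumes of ethanol to enzyme in plain PBS. Collect the particles at 15,000 × g for 15 minutes and sonicate them into 1 mL of amine-free buffer per mL of starting solution. Only now add DTSSP, at 5 mM for an hour at 4 °C with stirring. Quench for 15 minutes in 30 mM Tris, pH 7.4, then spin cold at 20,000 × g for 30 minutes and redisperse.

The evidence for this effect is limited to one protein, so spend three batches on this route and three on your current one, sizing all in the same buffer. Assay recovered protein too, since unfixed particles may dissolve. If yours do, use the remaining batches to find the least early DTSSP that holds them together.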